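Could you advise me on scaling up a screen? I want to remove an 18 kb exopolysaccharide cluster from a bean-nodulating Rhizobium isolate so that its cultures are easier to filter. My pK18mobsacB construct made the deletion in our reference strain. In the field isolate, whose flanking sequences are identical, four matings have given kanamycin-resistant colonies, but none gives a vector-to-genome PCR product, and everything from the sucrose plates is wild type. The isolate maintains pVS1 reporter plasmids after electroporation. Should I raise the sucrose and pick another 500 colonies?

Neither change is likely to help, because you have no sign of a first crossover. Your vector must integrate before it disappears, which can happen readily in one strain and undetectably in another. Sucrose cannot supply that event, and your colonies may simply tolerate kanamycin. Switch to a donor that replicates, giving recombination many more cells and generations.

1. Plate untransformed cells on candidate antibiotics. I will assume spectinomycin stops them.
2. Take a pVS1 backbone without T-DNA borders and add arms of about 1 kb flanking the cluster.
3. Between the arms, put spectinomycin resistance and sfGFP, together enclosed by directly repeated FRT sites. Outside them, put sacB, eforRed and a second resistance gene. This layout is essential, since a free plasmid also confers resistance.
4. Electroporate and select, starting at 100 µg/mL spectinomycin for three days at 28°C.
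5. Grow about eight colonies separately overnight in antibiotic-free broth. Going straight to sucrose can give poor plasmid loss.
6. Plate on M9 with spectinomycin and 10% sucrose, adding any vitamins your isolate needs.
7. Restreak green colonies lacking red on the same medium and let the colors develop. Red survivors still have the backbone and may be common when recombinants are rare.
8. Confirm replacement with primers outside both arms.
9. Introduce an unstable Flp plasmid and look for loss of green and a shorter amplicon. Grow without antibiotics, then replica-plate to verify that this plasmid is gone.
10. Sequence the genome, checking the deletion and native plasmids, and compare filtration with the parent.

You will be left with one FRT scar. Support for this design comes from limited experience in Agrobacterium, so I cannot promise a colony count. Record the confirmed replacements from each culture before scaling up.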